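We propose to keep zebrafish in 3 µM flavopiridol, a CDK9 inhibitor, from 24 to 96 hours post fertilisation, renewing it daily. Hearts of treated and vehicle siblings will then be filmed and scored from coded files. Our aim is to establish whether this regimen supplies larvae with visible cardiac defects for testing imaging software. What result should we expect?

Scoring bias is the obvious objection, and the coded files answer it. I also considered the length of treatment, since an effect can fade even while the treatment continues. Engineered gene silencing in the microbe Schizochytrium, for example, loses strength in older cultures although the construct remains. In these larvae, phosphorylation of CDK9's target can recover by harvest, and gata4 expression can switch from reduced to raised. Anyone inferring gene regulation would need activity and RNA measurements in the first hours and at the end.

That error requires a claim about what low kinase activity does, and this proposal makes none. It asks what hearts look like after a fixed regimen, and any adaptation is part of that regimen's outcome. Cardiac defects are a reasonable expectation, as they can persist after phosphorylation returns. I recommend filming and scoring at 96 hours as written.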